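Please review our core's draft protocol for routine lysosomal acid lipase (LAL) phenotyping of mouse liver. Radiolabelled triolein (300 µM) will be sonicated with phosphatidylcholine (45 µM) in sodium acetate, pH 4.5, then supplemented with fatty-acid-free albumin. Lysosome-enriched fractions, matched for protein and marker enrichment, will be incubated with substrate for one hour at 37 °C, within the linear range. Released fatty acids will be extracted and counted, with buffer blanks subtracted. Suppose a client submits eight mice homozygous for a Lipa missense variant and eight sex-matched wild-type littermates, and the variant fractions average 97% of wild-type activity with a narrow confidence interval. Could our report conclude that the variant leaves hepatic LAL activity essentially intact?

Your design handles several ordinary sources of error. Sex-matched littermates limit background differences, linear conditions prevent substrate exhaustion from making unequal samples look alike, and a narrow interval rules out poor precision as the reason for the similarity. Lipid-laden lysosomes could fractionate differently in a deficient liver, but matching marker enrichment makes a gross difference in purity unlikely.

What remains is whose activity you are counting. Triolein is a substrate for several liver lipases, and an enriched fraction still contains endosomes, endoplasmic reticulum and other lysosomal hydrolases. Working at pH 4.5 favours LAL and suppresses neutral lipases, but does not establish that LAL supplies most of the signal with this emulsion. Buffer blanks remove only spontaneous hydrolysis and substrate carryover, so every other enzyme's contribution is scored as LAL.

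A modest, constant background would do little harm. If LAL supplied 80% of the wild-type signal, your result would imply about 96% of normal activity. If it supplied only a tenth, however, the same result would conceal a 30% loss. Nor need the background be equal between genotypes. LAL deficiency causes lipid storage, lysosomal expansion and macrophage accumulation, which could raise other hydrolases specifically in the variant fractions. Near-exact compensation would be a coincidence, but less of one the smaller LAL's share is. I also have an uncertain recollection that mouse liver preparations can retain considerable acid triglyceride hydrolysis when LAL is depleted, with cholesteryl ester hydrolysis falling more clearly. That adds to my concern, and nothing in your protocol measures the share.

As drafted, the report could say that acid triolein hydrolase activity is preserved, but calling LAL intact risks a false reassurance. I would run both genotypes with and without Lalistat 2, at a low concentration to limit inhibition of other lipases, and compare the inhibitor-sensitive activity. If that component is substantial and similar in the two groups, your conclusion is justified.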